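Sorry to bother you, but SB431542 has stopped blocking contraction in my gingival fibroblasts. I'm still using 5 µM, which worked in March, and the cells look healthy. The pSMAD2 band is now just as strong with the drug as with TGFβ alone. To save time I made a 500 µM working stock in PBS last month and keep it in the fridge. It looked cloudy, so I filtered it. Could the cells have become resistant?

Resistance is very unlikely. The drug almost certainly precipitated in the PBS, and the filter then removed it. SB431542 dissolves poorly in water, especially in the cold, so your cells have probably been getting far less than 5 µM. That fits the unchanged pSMAD2 band.

Discard the PBS stock and start again:

- Make a 10 mM stock in dry DMSO. That is about 3.84 mg/ml for the anhydrous compound, but check the molecular weight on your vial, as it is often sold as a hydrate. Your original DMSO stock should also be fine if it has been kept frozen.
- Store small aliquots at −20 °C, which will save you just as much time. Check that each is clear after thawing. There is no need to filter them.
- Dilute straight into warm medium on the day and mix immediately. Adding 5 µl to 10 ml gives 5 µM and 0.05% DMSO, which you should match in the controls.
- Pretreat for 30 to 60 minutes before TGFβ, and replace the drug at each feed. Count the gel volume when working out the final concentration.

Before committing to more gels, do a quick check on plastic with vehicle, TGFβ alone, and TGFβ plus fresh inhibitor at 5 and 10 µM. Lyse an hour after adding TGFβ and blot for pSMAD2 and total SMAD2. The phospho band should drop to near baseline with the fresh drug. If it doesn't, try a new vial or another ALK5 inhibitor, such as 1 µM A83-01. If pSMAD2 disappears but the gels still contract, look at whether the serum lot, cell density or passage number has changed since March.

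Do flag any experiments that used the PBS stock, since their inhibitor arms had an unknown dose and will need repeating.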